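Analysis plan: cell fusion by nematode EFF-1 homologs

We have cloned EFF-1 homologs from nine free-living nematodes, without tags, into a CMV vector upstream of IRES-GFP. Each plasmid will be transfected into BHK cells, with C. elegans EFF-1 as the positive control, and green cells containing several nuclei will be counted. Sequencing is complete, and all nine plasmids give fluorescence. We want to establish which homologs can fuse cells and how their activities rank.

Every homolog shares its transcript with IRES-GFP, and some may be weak fusogens. In this arrangement a functional but weak protein can give no syncytia, even though it is untagged and the cells are green. GFP is translated independently, so it cannot show that enough fusogen was made. A strong control may also tolerate a cassette that a weaker homolog does not. Reduced expression is only a possible explanation, and the evidence is qualitative, so we will check the effect directly in this family.

1. We will move all nine ORFs and the control into one backbone, each untagged and alone on its transcript. These plasmids will supply all primary calls and rankings. Any reporter negative will be retested this way before tags are added.
2. A separate GFP plasmid in parallel wells will monitor transfection. We will co-transfect it only after confirming that weak positives still fuse. Nuclear and F-actin stains will identify syncytia.
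3. We will use both BHK and 293T cells, each with empty vector and C. elegans EFF-1. Negatives will be considered uninformative in any line where the positive control fails.
4. We will record syncytium frequency and size. For each active construct, we will sample at least 30 syncytia across four wells, taking diameter as the mean of two measurements. Constructs will be compared by Kruskal-Wallis and Dunn's tests.
5. The IRES plasmids will indicate transcript presence, and tagged versions will assess protein expression and location. Because tags can also impair function, each version will first be compared with its own unmodified counterpart at 18 and 48 hours.
6. A homolog that reproducibly fuses in only some formats will be reported as fusogenic with construct-dependent detection. Failure in all formats will be reported as no detectable fusion under these conditions, prompting checks of expression and surface delivery.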